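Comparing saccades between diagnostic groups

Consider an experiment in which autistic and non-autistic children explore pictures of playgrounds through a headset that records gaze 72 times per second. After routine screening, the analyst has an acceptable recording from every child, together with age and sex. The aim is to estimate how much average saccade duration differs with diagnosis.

Screening does not equalize data loss. Gaps can truncate saccades, so the group with more gaps may show shorter durations, even when typical loss is below 1%. Regress each child's mean duration on diagnosis, age and sex, then add the percentage of invalid samples as a continuous covariate. Publish both estimates with confidence intervals. The covariate belongs even when autism-related movement causes the loss, because that route distorts the measurement itself. Adjustment requires overlapping loss between groups. A difference that fails to survive it remains unresolved between eye behavior and tracking quality.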